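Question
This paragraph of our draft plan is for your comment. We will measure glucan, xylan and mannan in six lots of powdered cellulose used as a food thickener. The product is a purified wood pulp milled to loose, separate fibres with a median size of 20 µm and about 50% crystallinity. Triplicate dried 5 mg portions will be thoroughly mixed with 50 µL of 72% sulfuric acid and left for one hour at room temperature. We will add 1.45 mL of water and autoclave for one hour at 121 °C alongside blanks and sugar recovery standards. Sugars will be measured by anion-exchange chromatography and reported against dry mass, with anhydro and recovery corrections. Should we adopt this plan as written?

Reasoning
Your plan depends most on one hour in 72% acid at room temperature opening up all the cellulose. Any crystalline material that escapes that step will largely survive the autoclave, making glucan read low, and soluble recovery standards would not correct for it.

The most plausible route to that failure is that acid gels the outside of a compact particle and leaves a dry core, with the cool temperature slowing penetration. That is a real concern for coarse wood or dense, dried aggregates. Your material, however, consists of loose, separate fibres around 20 µm, with most lignin already removed, and you specify thorough mixing. Diffusion over that distance should take far less than an hour. Crystallinity of 50% is unremarkable, and acid of this strength is known to dissolve more crystalline cellulose, including cotton. Complete dissolution is much the stronger expectation.

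I also considered whether the small volumes leave too little acid. Your 50 µL per 5 mg is the customary ratio of 1 mL per 100 mg. It contains about 59 mg of sulfuric acid, so adding 1.45 mL of water gives just under 4% by weight, which suits an hour at 121 °C. Weighing 5 mg is routine on a suitable balance, and each portion of so fine a powder contains enough fibres to be representative.

Sugar destruction during autoclaving will occur, particularly for xylose, but the recovery standards address it. Free sugars may degrade slightly more than sugars released gradually from polymers, although that small bias is unlikely to alter a comparison of six similar lots. Resolving minor xylose and mannose beside abundant glucose is ordinary work for anion-exchange chromatography. Finally, because this is purified pulp reported against dry mass, the three polymers should account for nearly all the sample, so a serious hydrolysis failure would show in the results you already collect.

None of these objections holds up for this material, and I am confident that the method suits it. Adopt the plan as written.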